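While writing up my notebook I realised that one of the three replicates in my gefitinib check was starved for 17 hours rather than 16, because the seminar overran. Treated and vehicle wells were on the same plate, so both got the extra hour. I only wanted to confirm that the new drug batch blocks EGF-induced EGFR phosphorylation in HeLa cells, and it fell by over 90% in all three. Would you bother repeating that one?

No, I wouldn't repeat it. Both 16 and 17 hours are ordinary overnight starvations, and the treated and vehicle wells shared the extra hour, so the comparison holds. With over 90% inhibition in all three replicates, you've shown that the new batch works.

Record the 17 hours in your notebook, keep that replicate in, and start using the batch.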